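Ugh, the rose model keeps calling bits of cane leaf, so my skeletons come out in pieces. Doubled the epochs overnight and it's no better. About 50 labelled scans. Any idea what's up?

My bet is class imbalance, with leaf points swamping the loss, which more epochs won't fix. Overlay the errors on a few clouds at the network's input resolution.

1. If intact canes are mislabelled even in training scans, add Dice loss to weighted cross-entropy and centre half your crops on cane.
2. If canes have almost vanished, downsampling is too coarse. Keep spacing below half the thinnest cane's diameter.
3. If only unseen plants fail, add rotation, scale and colour augmentation, since young canes can resemble leaves. If your inputs include colour and normals, also try jittering just the training coordinates, unclipped, with standard deviations of 0, 2, 4, 8 and 12% of plant height. Heavy jitter looks ruinous but may stop the network memorising positions, so judge by validation cane F1.
4. If errors cluster at junctions, check that petioles are labelled consistently.

You may not need to retrain, though. Try accepting points with cane probability above about 0.3, then bridge remaining gaps by shortest paths through the original cloud, penalising leaf points to discourage shortcuts.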